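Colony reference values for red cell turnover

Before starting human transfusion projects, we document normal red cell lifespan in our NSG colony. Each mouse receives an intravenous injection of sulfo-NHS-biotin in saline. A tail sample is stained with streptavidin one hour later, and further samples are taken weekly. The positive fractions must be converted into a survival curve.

1. Accept the first sample as 100%. Early baselines mislead when transfused human cells are sequestered before sampling and later return. These mice receive only a label, which marks their own cells already in circulation.
2. Divide each weekly positive fraction by the one-hour fraction and multiply by 100. This corrects for incomplete labeling.
3. Read the decline as ordinary turnover, because new, unlabeled cells replace the aging ones. Report when each curve reaches 50%, and estimate lifespan from where it approaches zero.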